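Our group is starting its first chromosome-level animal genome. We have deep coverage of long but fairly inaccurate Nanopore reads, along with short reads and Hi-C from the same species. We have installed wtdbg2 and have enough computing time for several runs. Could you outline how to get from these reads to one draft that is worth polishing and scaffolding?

The same noisy reads can give two assemblies with different genes and different breakpoints, depending on whether wtdbg2 uses ordinary or homopolymer-compressed k-mers. The likely reason is that each finds overlaps the other misses. Simply keeping the top scorer can therefore waste both genes and joins.

1. Make one assembly with `-x ont -p 0 -k 17` and another with `-x ont -p 19 -k 0`. At around 70× with a read N50 above 20 kb, try `-L 15000`. Reduce this length cutoff if it leaves too little coverage. Run Flye too, since another assembler may do better, perhaps especially at lower depth.

2. Give the most care to comparing the two wtdbg2 drafts. Using identical BUSCO settings, list which genes are complete in each, because matching totals need not mean matching genes. The approximate ceiling on your gain is the number complete only in the weaker draft divided by the number searched. Align the drafts as well, looking for contigs that continue across the other's breaks.

3. If the weaker draft supplies no genes or joins, skip merging. Otherwise, use quickmerge with the more complete draft as query. Begin with `-ml 10000` and an anchor cutoff, `-l`, close to the other draft's N50.

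4. Evaluate all candidates at the same polishing stage, as base errors lower BUSCO scores. The merge should improve completeness and contiguity over both inputs without appreciable extra duplication or an unrealistic size. Wrong joins also raise N50, so never rely on that alone.

5. Polish the chosen assembly, for example with three Racon rounds and then three short-read Pilon rounds. Purge haplotigs with cutoffs from your own coverage histogram.

6. Check for missing or duplicated sequence using short-read k-mers, then scaffold and fix misjoins with the Hi-C map.

The evidence for merging is narrow and does not cover high-accuracy reads, so let step 4 decide.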